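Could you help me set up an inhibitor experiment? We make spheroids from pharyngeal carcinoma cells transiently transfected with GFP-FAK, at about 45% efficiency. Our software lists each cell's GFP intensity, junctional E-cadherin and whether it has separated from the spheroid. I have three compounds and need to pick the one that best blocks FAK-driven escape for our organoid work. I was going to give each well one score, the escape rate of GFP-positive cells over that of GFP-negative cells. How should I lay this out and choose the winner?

The most important change is to add GFP-only spheroids and use them as your baseline. Your negative cells touch the expressing cells and share their matrix and medium, so they may do most of the escaping. Your ratio would then make FAK look protective. A compound that stopped those cells leaving would raise the score, and you might discard your best candidate. Dividing by a control well's ratio would not rescue it.

1. Transfect GFP-FAK and GFP alone in parallel, matching efficiency and spheroid size. Give each its own wells for vehicle and for every compound.
2. Have the software assign all cells a GFP status and a position: interior, edge or detached.
3. In every condition, calculate D = detached cells/counted cells for the total, the positives and the negatives.
4. For each of these groups, calculate E = D(GFP-FAK) − D(GFP-only) under the same treatment. Look at the total in vehicle first. Unless it is above zero, you have no overall FAK-driven escape to block.
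5. Rank compounds by E(vehicle) − E(compound) for the total population. Then see whether positives or negatives account for the improvement. Check viability too, since killing cells can alter escape counts.
6. Run the same subtractions on E-cadherin at equivalent positions with unchanged microscope settings. Add vimentin and N-cadherin, because partly mesenchymal cells can keep their E-cadherin.
7. Obtain these values per independent transfection, and use the spread in a pilot to decide how many you need.

Be cautious in explaining any response among negatives. The case for FAK acting on neighbors is mainly qualitative, the mechanism is unknown, and those cells could be former or faint expressers. To find out, mix far-red-labeled, never-transfected cells with each kind of transfectant and count their escape, with and without your chosen compound.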